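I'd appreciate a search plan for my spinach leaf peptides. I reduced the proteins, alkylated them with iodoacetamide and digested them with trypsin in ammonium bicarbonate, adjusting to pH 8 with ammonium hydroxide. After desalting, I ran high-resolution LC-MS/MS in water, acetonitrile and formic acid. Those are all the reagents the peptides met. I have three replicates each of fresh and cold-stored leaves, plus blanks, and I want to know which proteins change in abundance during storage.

The usual approach is to search with a short list of expected modifications, and its flaw is that anything left off the list goes unassigned. That matters when peptides meet trimethylamine, triethylamine or tripropylamine. Even fresh or distilled, these can carry aldehydes that add 12, 26 or 40 Da, respectively, to N-termini, and pretreating the base with a primary amine suppresses the adducts.

Your pH was set with ammonium bicarbonate and ammonium hydroxide, and no trialkylamine appears anywhere in the preparation. That source of aldehyde is absent, so you need neither a scavenger nor extra adduct masses. Go ahead with the standard analysis.

1. Inspect the chromatograms for stable spray and comparable total signal. Check the blanks for carryover, and confirm that mass calibration held throughout the runs.

2. Search against the spinach proteome together with common contaminants and decoys. Specify trypsin with up to two missed cleavages. Use tolerances suited to your instrument, such as 10 ppm for precursors.

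3. Set cysteine carbamidomethylation, +57.021 Da, as fixed. Allow methionine oxidation, +15.995 Da, and protein N-terminal acetylation, +42.011 Da, as variable modifications.

4. Filter to a 1% false discovery rate at both peptide and protein levels. Remove decoys and contaminants, and check that the remaining mass errors center near zero.

5. Quantify proteins from precursor peak areas, preferably with at least two unique peptides each. Log-transform and normalize the intensities, then check that replicates agree. List proteins seen in only one condition separately, since a missing value is not a measured zero.

6. Compare fresh and stored leaves with a moderated t-test, and correct for multiple testing. Report fold changes with adjusted p-values, and inspect the peptide traces behind your most important hits.

With three replicates per group, small changes may escape detection, so a nonsignificant result does not show that a protein was unaffected by storage.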